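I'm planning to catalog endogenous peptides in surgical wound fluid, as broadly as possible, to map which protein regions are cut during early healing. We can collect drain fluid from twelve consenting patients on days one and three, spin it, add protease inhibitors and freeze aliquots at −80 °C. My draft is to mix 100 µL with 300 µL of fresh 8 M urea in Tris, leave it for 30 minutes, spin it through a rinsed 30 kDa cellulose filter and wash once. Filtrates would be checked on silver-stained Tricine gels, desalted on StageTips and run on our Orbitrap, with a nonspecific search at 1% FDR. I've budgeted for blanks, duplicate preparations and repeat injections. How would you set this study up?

A broad catalog depends on what gets through the filter, so would any of your controls reveal peptides that consistently stay behind? They would not, because duplicates share the same loss and extra injections only resample the filtrate. It is reasonable to expect 6 M urea to be enough, and first principles would not tell you otherwise. In limited experiments on wound fluid, however, urea alone was found to give sparse gels and fewer identifications than urea supplemented with RapiGest or trifluoroacetic acid before filtration. The additives may loosen binding to retained proteins or the membrane, though that explanation is unproven.

Before processing the patient series, split one pooled fluid into 100 µL portions and extract duplicates with urea alone, urea with 0.05% final RapiGest, and urea with 0.1% trifluoroacetic acid. Filter and analyze them identically, then choose by unique peptide count, since protein counts can hide the difference. Use that buffer for all twelve patients on both days, keeping your blanks, replicates and search as planned.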